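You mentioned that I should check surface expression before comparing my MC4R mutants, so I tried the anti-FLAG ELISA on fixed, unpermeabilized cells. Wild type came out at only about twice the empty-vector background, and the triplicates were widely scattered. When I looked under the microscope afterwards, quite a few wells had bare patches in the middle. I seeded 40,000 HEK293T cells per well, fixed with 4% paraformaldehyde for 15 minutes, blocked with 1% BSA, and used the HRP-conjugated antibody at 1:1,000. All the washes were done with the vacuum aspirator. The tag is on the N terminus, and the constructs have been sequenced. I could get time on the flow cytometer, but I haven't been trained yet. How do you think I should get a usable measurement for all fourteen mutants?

I would stay with the ELISA and fix the cell loss, which is the likeliest cause of both the scatter and the weak signal. HEK293T cells detach easily, and central bare patches are typical of aspiration or pipetting straight onto the monolayer.

Coat the plate with poly-D-lysine at 0.1 mg/mL for 30 minutes, rinse and dry. Your 40,000 cells is reasonable for a 96-well plate assayed the next day, but halve it for 48 hours, as overgrown sheets peel. Put the aspirator aside, add liquids slowly down the wall with a multichannel, and use PBS containing calcium and magnesium. Fix by adding an equal volume of 8% paraformaldehyde directly to the medium, then empty subsequent washes by inverting and blotting, collecting the fixative as hazardous waste.

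High antibody background is the next suspect. Block for an hour with 3 to 5% BSA or milk, incubate with antibody for an hour, and wash four times without detergent or azide. Before running the mutants, do one pilot with wild type and empty vector at 1:1,000, 1:3,000 and 1:10,000, including wells without cells or without antibody. Inspect the monolayer after each step. I would want about fivefold over background, with replicates within 15%.

If the cells stay put and background is low but wild type remains weak, suspect transfection or modest MC4R surface expression. A FLAG-tagged receptor known to express well and a few permeabilized wells will help separate poor detection, low expression and intracellular retention.

All fourteen mutants plus wild type and empty vector fit on one plate in quadruplicate. After reading the transferred, stopped TMB, stain the cells with Janus Green or crystal violet to correct for cell number. Subtract empty vector, express values as a percentage of wild type, and repeat across three transfections.

If two pilots still leave you below about threefold, get the flow training and stain live cells, detached with EDTA because trypsin can cleave the tag.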